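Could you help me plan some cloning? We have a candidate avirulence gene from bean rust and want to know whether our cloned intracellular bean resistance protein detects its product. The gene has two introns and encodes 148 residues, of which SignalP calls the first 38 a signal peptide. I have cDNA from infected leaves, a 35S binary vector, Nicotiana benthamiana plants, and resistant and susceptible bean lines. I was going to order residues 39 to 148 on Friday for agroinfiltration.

Start from the whole coding sequence and test several starting points together. A 38-residue signal peptide is unusually long. If the prediction overshoots by even a few residues, your fragment could lack something needed for stability or recognition, and a real match would look negative. The full-length protein is not safe by itself either, since some effectors are detected only after the signal peptide is deleted.

1. Amplify the spliced sequence from your cDNA, from native start through stop, and verify it. This is the PCR template for everything else.

2. Run another predictor, such as PrediSi. Disagreement makes a boundary doubtful, as does a length above about 30 residues, so yours needs extra constructs either way.

3. Make the full-length construct and your planned 38-residue deletion.

4. Add deletions of 20, 26 and 32 residues, plus any alternative predicted site. To delete k residues, put a start codon before coding nucleotide 3k + 1 and continue through the native stop. Your four truncations therefore begin at nucleotides 61, 79, 97 and 115. If money is short, make the full-length version and a deletion of 20 to 26 residues first.

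5. Put every insert in the same vector. Infiltrate each with and without the resistance gene, beside a known recognised pair, and repeat on independent plants.

6. Count reproducible necrosis that requires the resistance gene as evidence of recognition, even if only one construct gives it. If full length outperforms the 38-residue deletion, suspect that the deletion went too far.

7. Retest negatives in your resistant and susceptible beans if transient expression is workable there. The natural host may reveal a weak response.

These lengths are starting points drawn from very few effectors, which is why you should compare them on yours. An active truncation will not tell you where the fungus actually cleaves the protein.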